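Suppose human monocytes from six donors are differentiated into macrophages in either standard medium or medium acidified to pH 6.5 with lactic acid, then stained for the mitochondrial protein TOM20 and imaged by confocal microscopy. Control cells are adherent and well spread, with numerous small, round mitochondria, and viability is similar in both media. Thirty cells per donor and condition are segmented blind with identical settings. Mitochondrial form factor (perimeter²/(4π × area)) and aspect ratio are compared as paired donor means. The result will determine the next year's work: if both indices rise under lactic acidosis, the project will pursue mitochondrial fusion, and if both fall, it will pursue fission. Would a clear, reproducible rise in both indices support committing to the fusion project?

The design handles the usual statistical concerns well. Pairing removes baseline donor differences, donor means avoid treating cells as independent replicates, and blind segmentation limits observer bias. Similar viability makes it unlikely that dying cells would explain the difference. A reproducible rise would therefore be a real change in the segmented objects, and the issue is what could produce it.

Both indices increase when objects become longer, and form factor also increases with branching. The controls are well spread, so their small mitochondria are relatively easy to resolve, but nothing is stated about spreading at pH 6.5. If those cells are smaller or rounder, crowded mitochondria could merge optically into chains. Two touching circles segmented as one have a form factor approaching two and an aspect ratio of about two, without any fusion. Identical settings would reproduce that error in every donor, and agreement between the indices offers little protection because both use the same outlines.

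Even if the outlines are accurate, the means could rise because small, round mitochondria have been preferentially removed. Mitophagy is a plausible response to metabolic stress and is compatible with normal viability.

Suppose, however, that individual mitochondria really do lengthen. Length reflects the balance of fusion and fission, so reduced fission with unchanged fusion would give the same picture as increased fusion. The small, round mitochondria of the controls could well be maintained by frequent division, which acidosis might suppress. In that case the decision rule would send the project towards fusion when the regulated process was fission. More donors or more fixed images could not resolve this, and a year's work depends on the distinction.

A rise in both indices would therefore not by itself support committing to fusion. I recommend first performing live imaging in both media with a photoactivatable matrix marker, counting fusion events confirmed by content mixing and fission events, each normalised to mitochondrial mass. Content mixing distinguishes true joining from crowding, and the event rates show which process has changed. The project should commit to fusion only if the fusion rate rises.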